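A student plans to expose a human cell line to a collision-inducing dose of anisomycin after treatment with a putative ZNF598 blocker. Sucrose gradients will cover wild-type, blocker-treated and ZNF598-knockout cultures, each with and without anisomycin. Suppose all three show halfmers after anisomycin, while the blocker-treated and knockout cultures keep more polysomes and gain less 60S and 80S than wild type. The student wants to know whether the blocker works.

Judge the blocker by the shift from polysomes into 60S and 80S, measured against the knockout.

**1. Do the remaining halfmers mean that it failed?**

No. Halfmers can persist without ZNF598 in anisomycin-treated human cells, as the knockout here would show. They may carry stalled initiation complexes, but a trace cannot reveal whether an extra 40S came from initiation or from splitting.

**2. What should be calculated?**

For each culture, subtract the polysome, 60S and 80S areas without anisomycin from those with it. Keep the changes that clearly separate wild type from knockout, and see where the blocker falls between them. Report halfmers separately. The shift depends at least partly on ZNF598 and probably reflects splitting of collided ribosomes. Do not assume that it vanishes in the knockout.

**3. What can be concluded?**

The supposed pattern is consistent with inhibition. If the blocker's effect disappears when it is given to knockout cells, that effect requires ZNF598, though it might act upstream by altering ribosome traffic. Keep the blocker as a candidate and run that test next.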